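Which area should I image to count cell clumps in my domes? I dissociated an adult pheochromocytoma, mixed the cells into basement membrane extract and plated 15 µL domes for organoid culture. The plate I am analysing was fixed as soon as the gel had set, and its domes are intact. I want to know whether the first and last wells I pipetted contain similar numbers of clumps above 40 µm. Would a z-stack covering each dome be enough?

Most people would simply image each dome through its depth, and here that is right. Dome-only counts become misleading after about two weeks of culture, when migrating pheochromocytoma cells can form organoids outside the gel, and later when cells inside contract into a dense cluster. Your plate was fixed as soon as the gel set, so the cells had no time for either. Take your z-stacks, apply the same 40 µm threshold throughout, count each clump once across the slices, and compare early wells with late ones.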